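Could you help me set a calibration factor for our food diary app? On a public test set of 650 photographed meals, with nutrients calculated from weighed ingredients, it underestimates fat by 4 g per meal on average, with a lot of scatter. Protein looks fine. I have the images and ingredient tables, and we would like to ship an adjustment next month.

Most people would simply add 4 g to every estimate. But two labels each inflated by 1,300 g of fat would produce your entire bias, and the adjustment would then overstate users' intake. Mistyped oil weights could do that while sparing protein. Test this before calibrating.

Have a colleague who hasn't seen the predictions review all the labels. They should scan each nutrient's distribution for impossible values, compare ingredient weights with everyday portions, and reconcile them with stated meal masses. A normal meal mass doesn't clear its ingredients.

Check suspect entries against the photos. Edit only where independent evidence supports it, then recalculate mass and every nutrient. Retain truly rich meals, omit unrecoverable records from the corrected set, and keep a change log. Disagreement with your app is insufficient reason to drop anything.

Next, using prediction minus reference, compute bias, mean absolute error and bias ± 1.96 SD under both label sets. Report both, stating how many meals were edited or omitted. Fit an adjustment only if bias survives correction, and validate it on separate meals.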